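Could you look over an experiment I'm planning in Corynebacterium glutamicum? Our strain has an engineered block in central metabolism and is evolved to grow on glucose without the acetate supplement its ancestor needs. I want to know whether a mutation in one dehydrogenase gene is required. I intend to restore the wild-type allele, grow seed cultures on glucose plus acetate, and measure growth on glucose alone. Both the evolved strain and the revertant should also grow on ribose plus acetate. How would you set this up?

Check your seed medium first. In serA revertants of one glycerol-evolved E. coli Δeno background, preculture with the test substrate leads some cultures to grow with new mutations in the restored gene, making a necessary mutation look dispensable. Suppressors probably multiply during the preculture. Replacing the substrate prevents the escape there, whereas washing alone does not. That swap is your best bet too, but it needs checking in your organism.

1. Confirm on your pathway map that ribose feeds the same side of the block as glucose. Otherwise, choose a usable substrate that does.
2. Split verified revertant and evolved parent colonies between glucose plus acetate and ribose plus acetate.
3. Wash the cells, and plate known numbers on glucose alone and on permissive medium.
4. Adopt ribose if it eliminates early revertant colonies on glucose while revertants remain viable and the parent still grows well. Your usual medium is fine if revertants consistently fail to grow on glucose after it. If escape persists with both, first try restreaking to single colonies without glucose, passaging minimally, and check your maintenance media for glucose.
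5. Start about eight seed cultures from separate verified revertant colonies in the chosen medium, with the parent treated identically.
6. Wash three times in carbon-free minimal medium, pelleting at 6,000 × g for three minutes. Inoculate glucose medium at OD600 0.01, and include acetate-supplemented wells to confirm viability.
7. Follow growth for at least five days and plot every culture separately, because a mean hides escape.
8. Sequence the whole dehydrogenase gene from any growing revertant. Reading only the reverted site misses new substitutions.

Erratic growth points toward suppressors, while uniform growth without new mutations suggests the allele is dispensable. Report support for a requirement when the parent grows on glucose and the viable revertants do not.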